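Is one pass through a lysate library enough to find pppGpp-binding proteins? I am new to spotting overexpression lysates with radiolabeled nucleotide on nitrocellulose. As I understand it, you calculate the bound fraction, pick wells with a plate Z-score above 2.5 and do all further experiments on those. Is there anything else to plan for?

Plan a second complete pass containing 100 µM unlabeled GTP. Proteins that normally bind GTP also pick up your probe, which can leave a selective binder below threshold and excluded from every later test. Competing away their signal may expose it.

Calculate plate Z-scores independently for the two conditions and take wells exceeding 2.5 in either, because some true targets bind GTP too. How often this uncovers extra proteins is unknown. Check that GTP improves a known selective binder's separation from empty vector, and validate new hits after purification.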